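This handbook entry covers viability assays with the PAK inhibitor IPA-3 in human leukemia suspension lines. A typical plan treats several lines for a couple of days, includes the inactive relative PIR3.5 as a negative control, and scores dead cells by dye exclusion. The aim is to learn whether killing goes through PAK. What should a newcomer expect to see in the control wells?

Expect mild toxicity in most lines, but be ready for severe toxicity in HL-60. At 20 μM for 48 hours, PIR3.5 kills about 90% of HL-60 cells, while IPA-3 kills about 30%. The reason is unknown, and other doses, lots or stocks may behave differently.

1. Seed all lines at one density, such as 2×10^5 cells/ml. In some lines, sparser cultures accumulate more IPA-3 per cell.

2. Divide one culture of each line among DMSO, 20 μM PIR3.5 and 20 μM IPA-3. This shows how the control behaves in your own cells, which another line cannot tell you.

3. When comparing lines, take samples at one hour and measure mean fluorescence by flow cytometry, exciting at 405 nm and collecting at 450 nm. Subtract the untreated signal and divide by cell volume. IPA-3 is itself fluorescent, so this estimates relative exposure, which differs even at equal doses.

4. Count dead cells at 48 hours, and compare PIR3.5 with DMSO first. If they are close and IPA-3 kills, the control is usable in that line, although this does not prove PAK dependence.

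5. If PIR3.5 kills substantially, do not subtract that death or call IPA-3 nonspecific. The two compounds need not share side effects, so the analog's toxicity is no measure of the inhibitor's.

6. In such a line, try a second lot of PIR3.5 to see whether the toxicity follows the batch. Then use an unrelated PAK inhibitor and genetic depletion, which address the mechanism without the analog.

7. Before believing a negative knockdown, confirm that PAK2 phosphorylated at Ser141 falls. In Jurkat cells, siRNA can remove most PAK2 while leaving most of that signal.

Keep PIR3.5 as a control wherever it stays near vehicle. Elsewhere, set it aside and record the mechanism of IPA-3 killing as open.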